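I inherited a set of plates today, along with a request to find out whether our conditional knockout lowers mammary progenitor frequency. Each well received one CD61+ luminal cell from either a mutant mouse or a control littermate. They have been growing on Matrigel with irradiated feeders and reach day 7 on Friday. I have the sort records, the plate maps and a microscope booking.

The obvious move is to tally organoids by genotype. But luminal clones are so small that I could overlook about half, and more if the mutants grow slowly. I might then report missing progenitors that were there all along.

So on Friday I will dissociate every well, even where I see nothing, and give each its own secondary colony culture. The proportion of wells producing colonies will be my frequency. Colonies per positive well, corrected for dilution, will be my output. Keeping those apart lets me distinguish fewer progenitors from less productive ones.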